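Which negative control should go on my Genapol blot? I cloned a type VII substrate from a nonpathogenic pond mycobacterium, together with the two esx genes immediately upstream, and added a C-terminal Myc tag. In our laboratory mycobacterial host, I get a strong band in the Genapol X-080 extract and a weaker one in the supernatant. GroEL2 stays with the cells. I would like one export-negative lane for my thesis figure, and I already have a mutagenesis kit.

Delete both esx genes from your plasmid and use that strain for the lane. Keep the promoter, along with the substrate's ribosome-binding site and entire Myc-tagged coding region, including its secretion motif.

A point mutation in that motif is tempting, but it can abolish the supernatant band while leaving the Genapol band about as strong as before. You might then dismiss your real signal as background. Removing the pair can clear both fractions while the protein is still made.

That advice rests on qualitative evidence from a single substrate, so validate it for yours. Load whole cells, supernatant, extract and extracted pellet for both strains. Keep GroEL2 as the lysis marker, and add an endogenous surface protein to show that extraction and general export are intact. You want a convincing Myc band in cells, though not necessarily a stronger one, and none in extract or supernatant.

If the extract band survives, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and try a host lacking the relevant secretion system. Back up any surface claim by staining intact bacteria.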